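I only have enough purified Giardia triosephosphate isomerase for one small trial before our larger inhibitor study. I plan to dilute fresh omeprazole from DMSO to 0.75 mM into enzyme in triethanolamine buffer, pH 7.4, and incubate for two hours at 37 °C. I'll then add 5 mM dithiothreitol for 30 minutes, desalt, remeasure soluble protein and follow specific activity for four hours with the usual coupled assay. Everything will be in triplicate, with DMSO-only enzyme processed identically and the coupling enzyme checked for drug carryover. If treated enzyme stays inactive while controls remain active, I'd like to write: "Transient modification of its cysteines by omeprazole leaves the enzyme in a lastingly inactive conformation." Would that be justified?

Several alternative explanations are already covered. The DMSO control accounts for solvent and handling damage, remeasuring soluble protein corrects for losses, and desalting with the carryover check addresses inhibition of the coupled assay. Omeprazole activates slowly at pH 7.4, but insufficient activation would give little inhibition, so it would not explain a positive result.

The harder word is "transient", which assumes that dithiothreitol removes the drug. Activated omeprazole forms mixed disulfides with cysteines, and these are chemically reducible, but only if the reductant can reach them. An adduct formed at a partly buried cysteine may be shielded by the folded protein, or become so as the structure rearranges. Thirty minutes at 5 mM under native conditions therefore does not guarantee removal, and desalting cannot remove covalently bound drug. Nothing in the plan measures whether the cysteines have been restored.

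An enzyme that still carries omeprazole would be soluble and inactive for four hours, exactly like one that had lost the drug but remained misfolded. Triplicates cannot separate these readings. Recovery of activity would be informative, but failure to recover is ambiguous, and activity alone demonstrates neither cysteine modification nor a conformational change.

The proposed sentence would therefore not be justified. Run the trial, but reserve a few micrograms of treated and control enzyme, before dithiothreitol and after desalting, for intact-protein mass spectrometry without further reduction. Retained adducts would undercut "transient", whereas adducts that appear and then disappear while activity stays low would make a lasting structural change worth testing in the larger study. On the activity result alone, write: "Omeprazole caused inactivation that was not reversed by 5 mM dithiothreitol for 30 minutes followed by desalting, and that persisted for at least four hours."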